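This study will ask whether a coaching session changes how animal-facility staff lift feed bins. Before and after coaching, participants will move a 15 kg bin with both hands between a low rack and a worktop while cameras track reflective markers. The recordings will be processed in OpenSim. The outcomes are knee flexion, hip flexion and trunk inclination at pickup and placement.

Hand forces estimated from bin mass can inflate simulated lumbar force peaks at pickup and placement. Results on this differ between labs, so an analysis of those peaks would need to check its own pelvis residuals for spikes. Our outcomes, however, are angles calculated from marker positions, and hand forces never enter that calculation.

We will therefore use ordinary bins without load cells. We will scale the model to each participant, run inverse kinematics, locate pickup and placement from the bin's vertical trajectory, and compare each person's angles before and after coaching.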